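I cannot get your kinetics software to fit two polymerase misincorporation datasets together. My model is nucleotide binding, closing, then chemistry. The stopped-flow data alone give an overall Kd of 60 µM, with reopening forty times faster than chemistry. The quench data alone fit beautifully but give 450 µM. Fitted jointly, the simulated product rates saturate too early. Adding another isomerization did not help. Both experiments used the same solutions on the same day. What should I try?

The software is probably right. With reopening forty times faster than chemistry, binding equilibrates, so your model requires both experiments to saturate together. Extra equilibrated isomerizations cannot separate them.

Try a branch where a second nucleotide binds the closed complex weakly and accelerates chemistry, so rates keep rising after the active site fills. Check its confidence contours and flux at each concentration. A good fit cannot prove a second site, so also test these:

- If the stopped-flow primer was dideoxy, repeat with extendable DNA, since the 3′-OH can change affinity.
- Trace correct nucleotide could drive the fluorescence. Look for a small early product burst and try another nucleotide lot.
- Magnesium added with the nucleotide could be the activator. Repeat at constant free magnesium.

At the bench, start by collecting both measurements at 60 µM and 1 mM on identical DNA, letting amplitudes float. If the gap survives these checks, report 60 µM as the net Kd, stating the primer, and 450 µM as Km.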